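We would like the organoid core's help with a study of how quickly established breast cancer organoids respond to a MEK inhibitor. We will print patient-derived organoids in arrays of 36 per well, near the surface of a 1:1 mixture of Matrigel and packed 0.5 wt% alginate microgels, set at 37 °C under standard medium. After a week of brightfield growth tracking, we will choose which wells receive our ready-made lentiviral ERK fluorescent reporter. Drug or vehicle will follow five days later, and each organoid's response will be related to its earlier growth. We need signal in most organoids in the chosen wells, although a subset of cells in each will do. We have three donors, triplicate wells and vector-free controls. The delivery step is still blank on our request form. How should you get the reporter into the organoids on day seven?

My first concern is whether a particle about 100 nm across can reach organoids inside a gel. Dense Matrigel hinders lentivirus, and in a thick dome I would expect poor delivery to the centre. Your organoids sit near the surface, however, so the distance is short, and the packed microgels may leave easier routes along their boundaries. I wouldn't count on passage through the alginate itself. Virus will probably reach mainly the outer cells of each organoid, but you only need a subset.

The alternatives would cost you something important. Releasing or dissociating the organoids would improve access while breaking the link between each one and its growth record. Transducing before printing would commit you before you have chosen the wells. Microinjection preserves position, but puncturing 36 organoids per well is laborious and could itself disturb ERK activity. None seems justified for such a shallow target.

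I then ask whether a longer or heavier exposure would buy better coverage. Lentivirus loses infectivity over hours at 37 °C, so leaving one dose on for several days should add little beyond the first day. Raising its concentration should help until most organoids contain labelled cells, after which it mainly adds copies and the risk of stress. Polybrene is not an obvious gain either, because it is positively charged and may bind the alginate or harm the cells. An overnight exposure leaves about four days for expression and recovery, which should be enough, and your vector-free wells will help reveal any effect on growth.

I would therefore add the virus directly to the medium over the intact arrays on day seven, using the smallest volume that safely covers the gel, and replace it with fresh medium the next morning. I am reasonably confident that this will label some cells in most organoids, though efficiency may differ among donors. My one precaution would be to try two or three virus concentrations beforehand on spare week-old arrays from each donor, then use the lowest that gives readable signal in most organoids five days later.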